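When a definition is drawn from typical specimens, its mistakes fall on the atypical ones. These go uncounted, and the remainder seem to confirm the definition.

Disease-associated prion protein, for example, is recognised by surviving protease and shifting to a smaller band. Dried onto steel, it can survive without shifting, possibly because its cleavage sites are covered. An analyst who insists on the shift passes a contaminated surface as clean.

Likewise, a drug's binding site is often accepted only if surplus drug displaces a light-activated probe. Real sites for weak, oily drugs can fail, perhaps because probe and drug bind side by side. Structural and functional evidence is needed to resolve them.

**Worked case**

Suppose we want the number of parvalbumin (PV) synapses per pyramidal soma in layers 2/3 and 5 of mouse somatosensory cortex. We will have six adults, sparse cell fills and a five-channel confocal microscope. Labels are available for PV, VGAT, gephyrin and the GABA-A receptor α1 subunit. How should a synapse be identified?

Gephyrin opposite a bouton is the conventional proof, like the band shift or the displaced probe. Insisting on it risks low totals, and any difference in scaffold content between layers would masquerade as a difference in wiring.

Roughly 20–35% of verified inhibitory synapses on these somata can lack detectable gephyrin, and the boutons that have it are larger. Confocal intrabody imaging can leave about 60% of apposed PV boutons without signal. Some of those serve adjacent cells, so contact alone is also insufficient. Results are not uniform across laboratories, and each preparation needs checking.

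With gephyrin hidden, find every PV-positive, VGAT-positive bouton on the soma. Accept it when α1 lies between the two, using distance limits tested against shifted-channel controls. Then inspect every plane for gephyrin and report that fraction separately. Before calling the counts absolute, examine some gephyrin-negative contacts by array tomography or serial electron microscopy.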